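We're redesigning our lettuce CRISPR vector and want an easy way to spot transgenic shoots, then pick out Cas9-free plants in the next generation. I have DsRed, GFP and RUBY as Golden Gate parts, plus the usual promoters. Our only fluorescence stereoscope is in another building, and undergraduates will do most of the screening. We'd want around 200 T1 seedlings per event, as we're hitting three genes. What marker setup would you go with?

I'd use DsRed under a ubiquitin promoter, alongside kanamycin selection, and buy a green LED flashlight with matching red filter glasses for screening at the bench. RUBY is easier to see, but under the lettuce ubiquitin promoter even vigorous solid red plants may set a few dozen selfed seeds or none, apparently through male sterility, and you need 200 seedlings per event.

- Screen T1 roots after three to five days on damp paper, where chlorophyll won't interfere. Give students positive and wild-type controls.
- Expect about 50 negatives per 200 from a single-locus event. Confirm them by Cas9 PCR, since markers can silence.
- Sequence all three targets in the T0 plants, so students screen only well-edited families.

If screening must be by naked eye, put RUBY under a weaker promoter (Arabidopsis ubiquitin 10 with the pea RBCS terminator, favoring pink shoots) or a root-specific one, and check seed yield early. With the root version, you'd identify transformants at rooting.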